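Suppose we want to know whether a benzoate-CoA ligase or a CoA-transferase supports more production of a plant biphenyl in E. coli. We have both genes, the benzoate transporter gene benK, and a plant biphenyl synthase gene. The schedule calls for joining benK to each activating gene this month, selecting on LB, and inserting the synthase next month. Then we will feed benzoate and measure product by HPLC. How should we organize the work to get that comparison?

Your comparison needs two strains, and this schedule is liable to give you neither. In E. coli on rich medium, benK clones alone, and so does either activating gene. Put benK on a plasmid with one of them, however, and you get no correct clones, even without added benzoate. Include enzymes that consume benzoyl-CoA and both combinations can be built.

Why would that be? The likely explanation is that leaky expression turns traces of benzoate into benzoyl-CoA, which has nowhere to go and ties up the cell's free CoA. Promoters often leak and yeast extract is undefined, so withholding inducer and substrate is no assurance that the genes are idle.

First, then, draw every plasmid on your route, including the temporary ones. Circle any that has uptake and activation but no consumer. Both of this month's constructs get a circle.

Second, and this is the step that matters most, bring a consumer into the very assembly that joins those genes. You already own a biphenyl synthase, which appears to serve. Another choice, which does work, is bbsABCD from Geobacter metallireducens, encoding a thiolase and a dehydrogenase. Here I would start with the synthase, since you need it anyway and the Bbs enzymes would draw on the same benzoyl-CoA.

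Third, sequence the clones and confirm both functions, because a toxic construct selects for broken genes. Assay benzoyl-CoA formation. For uptake, ask whether added benzoate slows your strain more than a control without the transporter. For scale, 10 mM benzoate in LB slows cells with BenK alone about threefold and barely touches cells without it. Skip these checks and you could mistake a damaged transporter for an inferior enzyme.

So rewrite the schedule. Assemble the two three-gene plasmids directly, verify them, and then book the HPLC.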